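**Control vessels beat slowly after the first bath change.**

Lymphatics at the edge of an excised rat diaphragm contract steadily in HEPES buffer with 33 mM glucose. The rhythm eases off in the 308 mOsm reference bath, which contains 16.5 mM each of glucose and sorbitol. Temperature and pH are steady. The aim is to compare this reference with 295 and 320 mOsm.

The likely cause is sorbitol, which lowers frequency by roughly a fifth at this dose. Its dose differs between your baths, so dividing by baseline cannot remove the effect.

First confirm that your glucose levels do not depress frequency relative to about 5 mM. Then substitute mannitol for sorbitol, keeping 16.5 mM glucose, and verify that the reference matches glucose-only buffer at 308 mOsm. Equilibrate without mannitol at non-suppressive glucose. Finish baseline and testing within about 20 minutes of introducing mannitol, since longer recordings become unreliable.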